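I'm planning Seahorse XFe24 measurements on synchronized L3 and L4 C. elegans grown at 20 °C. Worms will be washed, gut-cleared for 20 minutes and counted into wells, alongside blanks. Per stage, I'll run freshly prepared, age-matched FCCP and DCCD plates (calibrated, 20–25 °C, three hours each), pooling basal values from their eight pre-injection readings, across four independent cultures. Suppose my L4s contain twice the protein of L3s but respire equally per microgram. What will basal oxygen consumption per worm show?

Let's start with oxygen per worm, which is protein per worm multiplied by oxygen consumption per microgram. We have twice the first and the same second, so we need to see whether the measurement could distort that factor of two.

We are pooling separate plates, and their baselines could differ through temperature, cartridge or handling. However, all eight readings precede injection, so neither FCCP nor DCCD has acted. Each plate is calibrated, has its own blanks and receives fresh, age-matched worms, so the second plate does not carry three extra hours of development or starvation. We might see roughly 10 to 20% variation between plates, whereas erasing the difference would need a twofold bias tied to stage. Even the full span from 20 to 25 °C would change respiration by only roughly 40%, and there is no reason for that to track stage consistently.

Could oxygen run out and compress the L4 signal? The temporary chamber holds several microlitres at about 250 µM oxygen, giving us roughly 1,500 pmol. If we assume 25 to 50 worms at a few picomoles per minute each, a two-minute reading uses roughly 100 to 400 pmol, and mixing then replenishes it. That leaves ample oxygen at ordinary loading.

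We should also compare the clocks. Washing, gut clearing and eight basal readings take roughly one and a half to two hours, against larval stages lasting around eight to twelve. Time without food may lower respiration somewhat, but both stages get the same treatment, and mid-stage larvae will not change stage during those readings.

We should therefore see basal oxygen consumption per worm about twice as high in L4s as in L3s, with the difference disappearing after normalising to protein. Pooling the pre-injection values within each stage and culture is sound, and the increase reflects larger worms with the same metabolic rate per unit protein.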